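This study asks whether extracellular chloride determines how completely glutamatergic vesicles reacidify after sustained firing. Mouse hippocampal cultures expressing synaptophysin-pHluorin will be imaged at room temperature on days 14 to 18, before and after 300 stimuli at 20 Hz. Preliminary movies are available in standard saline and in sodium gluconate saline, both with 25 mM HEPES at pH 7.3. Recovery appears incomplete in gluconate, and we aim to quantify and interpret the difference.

**Primary comparison.** Chloride, gluconate and non-buffering methanesulfonate will each be tested with 5 and 25 mM HEPES. Chloride replacement makes the final pH sensitive to buffer captured during endocytosis, so a gluconate plateau may disappear with less HEPES or with methanesulfonate. The preliminary pair therefore cannot establish a chloride requirement, despite its matched HEPES. Evidence for this behaviour is limited, and all six conditions will be run even if calculated buffering differences seem negligible. Iodide is excluded because many chloride conductances pass it.

**Acquisition.** Solutions will be changed just before imaging to minimise cytosolic effects. Boutons labelled by a luminal VGAT antibody will be analysed separately, without assuming that they follow the same pattern.

**Endpoint.** Because substitution shrinks responses, baseline will be set to zero and the end of stimulation to one. Recovery will be fitted as F(t) = P + (1 − P) × exp(−t/τ), leaving the plateau P free.

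**Rate.** Overall recovery also reflects endocytosis. We will therefore apply pH 5.25 MES saline rapidly as stimulation ends and fit the decline of protected fluorescence, sampled at about 5 Hz. Quenching unstimulated boutons will define background and exchange speed. Controls should have a time constant of around 5 seconds.

**Luminal pH.** Acid resistance will establish whether a plateau is internal, without identifying its cause. For internal plateaus, we will use f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))) and q = f(5.6) + P × [f(7.3) − f(5.6)], giving pH = 7.09 − log10(1/q − 1)/1.35. A P of 0.1 corresponds to about pH 6.3.

**Interpretation.** A chloride effect must persist across substitutes and HEPES concentrations. Persistent slowing with a removable plateau will be reported as acceleration by chloride, with a buffer-dependent endpoint. A plateau in every low-chloride condition will prompt tests of retrieval, free calcium and a true requirement for chloride.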